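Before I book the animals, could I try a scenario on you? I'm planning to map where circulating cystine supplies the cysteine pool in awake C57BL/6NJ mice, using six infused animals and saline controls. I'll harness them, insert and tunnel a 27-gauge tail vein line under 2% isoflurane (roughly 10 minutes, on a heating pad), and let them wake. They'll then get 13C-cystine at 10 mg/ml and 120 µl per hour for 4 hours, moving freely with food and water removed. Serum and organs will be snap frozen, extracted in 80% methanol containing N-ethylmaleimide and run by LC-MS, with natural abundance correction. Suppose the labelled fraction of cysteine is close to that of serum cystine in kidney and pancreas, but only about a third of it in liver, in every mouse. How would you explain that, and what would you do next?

Tissue cysteine labelling relative to serum cystine estimates how much of the pool came from circulation during the infusion, provided both are expressed per cysteine unit.

Lingering effects of isoflurane and cannulation could alter liver metabolism. However, ten warmed minutes are followed by four hours awake, and isoflurane is exhaled rapidly. A residual effect is very unlikely to produce a threefold, liver-specific difference.

Incomplete equilibration matters more to interpretation. Liver has a large glutathione pool that turns over in hours, and both it and protein breakdown return unlabelled cysteine. One third is therefore a four-hour contribution, and the remainder cannot all be assigned to synthesis.

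The infusate also needs a bench check. Cystine dissolves to only roughly 0.1 mg/ml in neutral water, so 10 mg/ml requires an acidic or alkaline formulation that stays clear and is tolerated intravenously. Under-delivery would lower serum and tissue labelling together, so it would not explain the organ pattern.

The likeliest explanation is real biology: kidney and pancreas draw nearly all their cysteine from circulating cystine, directly or indirectly, while liver draws about a third and dilutes it through its active transsulfuration pathway and recycling of unlabelled stores. Once the formulation is confirmed, the study can proceed. The next experiment is a 13C-serine infusion, measuring labelled serine, cystathionine and cysteine, because serine supplies cysteine's carbon whereas methionine supplies only its sulfur. A cystine time course including glutathione would then show whether liver labelling has reached a plateau.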